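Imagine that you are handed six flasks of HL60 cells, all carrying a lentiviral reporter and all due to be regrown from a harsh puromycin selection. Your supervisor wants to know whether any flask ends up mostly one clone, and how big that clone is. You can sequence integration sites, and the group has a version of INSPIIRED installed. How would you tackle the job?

Start by asking what the software discards. Its 95% BLAT identity cutoff suits most HL60 clones, but now and then it nearly wipes out a real site, even one filling three quarters of a flask. You would call that flask polyclonal.

So take your alignments and filter them three times, at 95%, at 80% and with no cutoff. Look closely at whatever surges. Nothing surges? You have cleared only the cutoff, so try another pipeline too.

Next, question the counting. Shear lengths, even corrected, can turn three quarters into a half. Set them beside raw reads and unique molecular identifiers, or UMIs, and test all three on a single-copy clone spiked into polyclonal DNA at 100, 75, 50, 10, 1 and 0 percent. For big clones, choose UMIs first and reads second, and expect to be up to about ten points under.

If the leading sites hold steady throughout, keep your defaults. If you are losing one, take up the whole BWA-based IS-Seq package, libraries and all, with mapping quality set to zero.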